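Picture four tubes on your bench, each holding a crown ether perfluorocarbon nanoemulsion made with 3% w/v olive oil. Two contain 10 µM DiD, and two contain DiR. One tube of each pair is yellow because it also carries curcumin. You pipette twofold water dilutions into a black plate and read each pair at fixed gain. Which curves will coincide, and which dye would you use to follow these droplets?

Many of you will say that both pairs coincide, because curcumin absorbs blue light and these dyes are excited at 644 and 750 nm. In fact, you should expect only the DiR pair to overlap. The curcumin/DiD curve should run below its partner.

Your spectral argument disposes of direct absorption and resonance energy transfer, but remember where the molecules live. They share a thin shell, roughly ten times more concentrated than the label on the tube suggests. Static quenching, aggregation, displacement and degradation are all possible there. We don't know which operates, and the evidence is narrow enough that you should check your own formulation.

So keep oil, cosolvent and processing identical, resuspend, and read triplicates down to 1:16. Subtract the blank and divide loaded by drug-free at every dilution. Will adding water cure a low ratio? It need not, because you are separating droplets while their contents stay together. Choose the dye whose ratio is one within the variation between independent batches, starting with DiR. If neither qualifies, calibrate the formulations individually.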